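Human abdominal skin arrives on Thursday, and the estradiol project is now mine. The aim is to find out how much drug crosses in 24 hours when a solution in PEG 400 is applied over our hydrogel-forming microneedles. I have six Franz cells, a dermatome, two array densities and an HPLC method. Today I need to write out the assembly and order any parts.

Above all, I must clamp a rigid open grid over each array, with a thin spacer beneath the grid, before any solution goes in. The hydrogel hardly swells in PEG 400 and relies on water from the skin. A weighted basket would admit the solution, but it could let the needles escape while still dry, and that cell would deliver nothing.

I will order 0.5 mm steel spacer rings and steel discs 28 mm across and 0.5 mm thick, with about 60 mm² open at the centre. Either round holes or a cross will do.

Beforehand, I will measure estradiol solubility to choose a receiver co-solvent level that maintains sink conditions, probably within 5–30%. I will also check how deeply both arrays insert, since the denser one may go less deep and deliver no more.

On the day, I will work in this order.

1. I will dermatome the skin to about 350 µm and attach it under the ring, which surrounds the array and leaves it room to expand.
2. With dental wax under the skin, I will press the array in for 30 seconds, using a flat syringe plunger if my thumb does not fit.
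3. I will lay the grid across the ring and array, add the donor chamber, and clamp everything to the receiver.
4. I will pipette about 1 mL of solution onto the grid and seal the donor.
5. I will take the first sample by 15 minutes, as there may be little lag.

Cells without needles will show what crosses the surrounding skin. At dismantling, every array should be swollen and embedded, and methylene blue should show all the holes. An imprint, unswollen needles and a blank receiver together mean that retention failed.

Support for this design is limited to small-scale work with one hydrogel on piglet skin, so I will try the spacer with our backing on spare human tissue first.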